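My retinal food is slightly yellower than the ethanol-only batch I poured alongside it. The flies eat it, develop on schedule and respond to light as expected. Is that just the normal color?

Yes, that's normal. All-trans retinal is yellow, so it tints the food slightly compared with ethanol alone. With normal feeding, development and light responses, there's nothing to change.

Keep the vials wrapped in foil in the fridge and use them within a week or two. Label and date both batches, since the tint isn't a reliable guide to how much active retinal remains.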